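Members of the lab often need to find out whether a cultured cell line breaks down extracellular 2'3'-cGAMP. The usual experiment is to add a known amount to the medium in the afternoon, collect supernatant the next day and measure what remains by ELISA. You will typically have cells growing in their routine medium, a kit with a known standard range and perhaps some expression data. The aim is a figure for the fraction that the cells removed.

1. Make the assay medium with 10% charcoal-stripped fetal bovine serum. Regular serum brings in soluble ENPP1, which consumes cGAMP whether cells are present or not. Stripped serum can be free of that activity, even though the process is intended to take out small molecules. Expect most of your cGAMP to last the night unless the cells provide active ENPP1.

2. Rinse the cultures before switching them over, because leftover growth medium carries the enzyme. You do not need to starve the cells or add an inhibitor as a preservative, which would also silence their own ENPP1.

3. Set up wells without cells and wells with a known ENPP1-expressing line. The former test your serum, and the latter show that you can detect degradation. Test every new lot, since the evidence comes from a single commercial product and does not cover all stripping processes.

4. Give any test inhibitor a 30-minute head start, then add cGAMP to 100 ng/mL. Sample at once and again after about 20 hours, so that each endpoint has a measured baseline.

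5. Divide the concentration you expect by the midpoint of the standard curve to get the dilution. A 2 ng/mL midpoint means 1:50 at baseline, and also 1:50 the next day for cell-free, ENPP1-negative and fully inhibited wells. People who assume the serum has destroyed the dose can underdilute tenfold or more. Add less diluted samples for positive or untested lines, where real loss is possible.

6. Calculate recovery as endpoint divided by baseline. Report 1 − (recovery with cells / cell-free recovery), which corrects for background loss.

7. Trace unexpected losses. Poor cell-free recovery points to the serum lot. If only cultures lose cGAMP, review the rinse and see whether an ENPP1 inhibitor rescues it. In mixed cultures, macrophages may be the source of the enzyme.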